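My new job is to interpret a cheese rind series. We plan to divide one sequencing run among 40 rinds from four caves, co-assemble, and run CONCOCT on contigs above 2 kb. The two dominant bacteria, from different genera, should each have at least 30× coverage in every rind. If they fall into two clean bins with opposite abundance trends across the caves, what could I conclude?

One run shared forty ways makes me think about how much each measurement rests on. When counts sink towards zero, logarithms magnify chance differences and any added constant starts to shape the data. In CONCOCT that can scatter one genome's contigs or mix them with another's, although labs disagree about how much it matters.

But that requires sparse counts. At 30×, even a 2 kb contig collects hundreds of short reads from every rind, and the pseudocount is negligible. These are the conditions the approximation suits.

I could therefore read the bins as draft genomes of two populations whose relative abundances differ among caves. I'll keep all 40 rinds and CONCOCT, and confirm the bins as usual with single-copy genes and taxonomic agreement.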